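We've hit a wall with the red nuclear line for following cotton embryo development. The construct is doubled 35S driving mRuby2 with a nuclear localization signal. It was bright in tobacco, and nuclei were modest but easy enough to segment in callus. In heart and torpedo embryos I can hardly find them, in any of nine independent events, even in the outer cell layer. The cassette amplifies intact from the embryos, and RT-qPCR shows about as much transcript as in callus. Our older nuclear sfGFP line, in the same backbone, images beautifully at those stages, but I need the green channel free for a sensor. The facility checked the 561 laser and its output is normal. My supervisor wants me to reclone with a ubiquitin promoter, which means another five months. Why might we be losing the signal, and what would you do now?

My best bet is mRuby2 itself, which can be visible in cotton callus yet almost vanish as embryos differentiate. Your transcript levels and bright sfGFP embryos argue against 35S shutting down, so changing only the promoter could waste five months. Why mRuby2 fades is unknown, though slow maturation or protein turnover could contribute.

I would start rebuilding now with nuclear tdTomato, keeping the backbone and doubled 35S. It generally stays bright in cotton embryos. If its doubled size matters, mCherry is dimmer but also persists.

While cloning, spend a week on these, in order:

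1. Image fresh embryos beside callus and wild type embryos, using 561 nm excitation, roughly 580 to 630 nm collection and your most sensitive detector. Halve the embryos and open the pinhole to about 2 Airy units. A DAPI counterstain shows where to look, and spectral unmixing helps separate pigment fluorescence.
2. Run a western on embryos and callus with an antibody known to recognize mRuby2. Similar protein levels suggest poor maturation or detection, while much less suggests poor translation or turnover.
3. Confirm the qPCR with controls lacking reverse transcriptase and embryos free of adhering callus. If transcript is actually low, ubiquitin makes sense.

If imaging can't rescue it, transform with the new construct. Bombard embryos first to confirm it works, but bright transient or callus signal doesn't guarantee bright stable embryos. Check several events at heart and torpedo stages, and carry any alternative, such as mScarlet-I, alongside tdTomato. Meanwhile, a wall stain such as SR2200 lets you segment cells in fixed embryos.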